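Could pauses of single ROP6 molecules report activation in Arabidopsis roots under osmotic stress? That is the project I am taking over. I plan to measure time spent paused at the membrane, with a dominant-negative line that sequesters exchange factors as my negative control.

Inactive molecules can pause a lot. Dominant-negative KRAS S17N outdoes wild-type and oncogenic KRAS for trapping in EGF-stimulated SW48 cells. My own view is that its often-stalled activator, SOS1, holds it there. Reports from different groups conflict, and roots may behave differently anyway.

I will therefore track dominant-negative, wild-type and constitutively active ROP6 at equal expression, before and after stress. If the dominant negative pauses clearly more than resting wild-type, I will take untreated wild-type as my working baseline and check activation with a ROP6-GTP pull-down.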